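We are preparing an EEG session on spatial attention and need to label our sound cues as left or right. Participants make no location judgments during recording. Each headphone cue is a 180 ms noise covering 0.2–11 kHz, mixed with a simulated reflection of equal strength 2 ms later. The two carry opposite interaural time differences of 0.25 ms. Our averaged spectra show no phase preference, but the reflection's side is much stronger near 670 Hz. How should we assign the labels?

Compare the ears over the full bandwidth before labeling anything. For frequency f, delay D and interaural time difference (ITD) T, the gain is 2|cos(πf(D+T))| on the source's side and 2|cos(πf(D−T))| on the reflection's side. If D equaled T, the reflection's ear would never be weaker and would draw the image. At your delay, the stronger ear keeps swapping, which appears to leave little net pull. Your 670 Hz reading is one notch among many, so label cues by the source's side.

The overlap should reinforce that side. Cochlear filtering makes even steady noise swell and fade within each band. Momentary ITDs tend to indicate the source during swells and the reflection during fades, a pattern that averaged phase erases. Estimate the bias as follows.

1. Add source and reflection for each ear, then apply gammatone filters from 0.2 to 1.5 kHz.
2. Take Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to obtain momentary ITD.
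3. Differentiate each envelope. For every band and ear, subtract the derivative's mean during the overlap and divide by its standard deviation there, giving z.
4. Compute 1/(1+exp(−z)) and multiply the left and right values.
5. Use those products to weight ITD histograms over the entire cue. Average across bands and about 100 noise samples, then inspect shift and skew.

Without weights, the overlap histogram should center near zero. With independent noises, adding weights should move nothing.

Emphasis on rises is a plausible explanation, and the listening evidence is limited to small headphone samples and one ITD size. Run a short judgment session before recording, allowing reports of two images, which become common beyond about 4 ms. Subtract independent-noise responses from copied-noise responses to estimate the overlap's share. Expect that share to shrink with shorter cues and vanish by delays around 16 ms. Any labels in degrees will need separate calibration.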